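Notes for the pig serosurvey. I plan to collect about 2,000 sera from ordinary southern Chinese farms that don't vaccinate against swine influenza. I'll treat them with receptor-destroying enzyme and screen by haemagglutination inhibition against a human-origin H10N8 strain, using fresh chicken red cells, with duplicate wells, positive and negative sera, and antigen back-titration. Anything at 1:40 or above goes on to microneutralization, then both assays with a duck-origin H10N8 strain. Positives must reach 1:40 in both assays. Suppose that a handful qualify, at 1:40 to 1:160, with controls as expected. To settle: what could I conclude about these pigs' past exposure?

Many of these pigs will have met H1N1 or H3N2, so could those antibodies explain the positives? Haemagglutination inhibition mainly detects antibodies to the haemagglutinin head, which differs greatly between H10 and H1 or H3. Cross-reactive stalk antibodies can neutralize but generally don't inhibit agglutination, and N1 or N2 antibodies are a poor match for N8. Requiring 1:40 in both assays therefore makes this explanation unlikely. Enzyme treatment deals with nonspecific inhibitors, and there is no vaccination to account for the titres.

I could conclude that these few pigs were probably infected in the past with H10N8 or an antigenically related H10 virus, and that detectable exposure is rare on the sampled farms.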